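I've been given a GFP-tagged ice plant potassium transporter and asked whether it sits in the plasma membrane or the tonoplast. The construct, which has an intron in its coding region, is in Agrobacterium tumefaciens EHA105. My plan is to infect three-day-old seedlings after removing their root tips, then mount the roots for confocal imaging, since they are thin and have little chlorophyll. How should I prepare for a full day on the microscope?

Before booking that day, I should split one infected batch into cotyledons, hypocotyls and roots and image equal amounts of each at the same settings. I'll look for the strongest GFP signal inside plant cells, using uninfected tissue to recognise autofluorescence. Because the coding region needs splicing, bacteria left on the surface cannot make the fusion.

Roots are convenient to mount, but having cut them is no reason to expect expression there. In three- to five-day-old ice plant seedlings infected with EHA105 carrying pBISN1, taking off the root tip increases the proportion that stain for GUS, while the roots show no stain. Most of the staining is in the cotyledons, with the hypocotyl turning blue less often. I could spend the whole session searching dark roots and wrongly conclude that my transformation had failed.

Whether a fluorescent fusion in another construct follows that distribution isn't established, which is why all three organs go on slides. I'll put the cotyledons under the objective first, then devote the full session to the organ where the fusion shows most clearly.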